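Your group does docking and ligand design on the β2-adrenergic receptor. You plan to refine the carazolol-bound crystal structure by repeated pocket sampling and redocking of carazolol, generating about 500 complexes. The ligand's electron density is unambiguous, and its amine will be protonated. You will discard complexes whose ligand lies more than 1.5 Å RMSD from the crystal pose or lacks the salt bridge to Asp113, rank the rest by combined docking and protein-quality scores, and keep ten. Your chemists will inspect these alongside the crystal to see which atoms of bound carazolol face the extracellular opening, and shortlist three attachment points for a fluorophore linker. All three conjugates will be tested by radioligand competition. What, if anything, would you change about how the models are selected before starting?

You begin with a ligand whose position is clear in the density, and you want to know which of its atoms point towards the extracellular opening. The crystal already answers much of that, so the models mainly show how much room the surrounding side chains might allow.

Sampling comes first, and it could distort the pocket or let carazolol flip. A flipped or displaced ligand should fail the 1.5 Å cutoff, provided you measure it after aligning the receptors, and strained proteins should rank poorly on quality. Requiring the Asp113 salt bridge is appropriate for the protonated amine.

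Next, the filter discards alternative poses. That would be circular if you were claiming that docking had predicted the binding mode, and restrictive if you were screening unrelated scaffolds. Here you are using a known pose to study the same ligand, so little of value is lost. An overall RMSD can hide one shifted substituent, but your chemists will have the crystal alongside to reveal it.

Ranking then reduces the survivors to ten, which may be nearly identical or favour pockets packed tightly around carazolol. Their agreement would therefore not be independent evidence, and a usable exit might look narrow. Still, modest side-chain movements are unlikely to make a deeply buried atom appear to face outward. Selecting for diversity would add work with little prospect of changing the shortlist.

Finally, the chosen atoms acquire linkers, which might clash with the extracellular loops, alter the amine's basicity or carry the dye into the membrane. No reranking of unconjugated carazolol would settle those questions. Making three conjugates spreads the risk, and radioligand competition measures whether each still binds.

I would change nothing about the selection and start as planned. I am confident that it is adequate for choosing three sensible attachment points, though less sure that any particular conjugate will retain high affinity, which your binding assay will determine.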